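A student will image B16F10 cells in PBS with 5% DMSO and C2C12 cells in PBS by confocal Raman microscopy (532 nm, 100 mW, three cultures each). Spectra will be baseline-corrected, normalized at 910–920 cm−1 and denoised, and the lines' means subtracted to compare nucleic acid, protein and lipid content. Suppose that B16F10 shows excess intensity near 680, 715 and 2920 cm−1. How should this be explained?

At first sight, the difference suggests that B16F10 cells contain more nucleic acid and lipid or protein. Guanine has a band near 680 cm−1, phospholipid choline and adenine contribute around 715–730 cm−1, and CH stretching dominates near 2920 cm−1.

However, only the B16F10 cells are in DMSO, whose strongest bands are the two C–S stretches near 680 and 715 cm−1 and the methyl stretch near 2920 cm−1. All three features match. At 5%, DMSO is roughly 0.7 M, far more concentrated than cellular nucleotides or choline groups, and it crosses membranes readily, so confocal sectioning cannot exclude it. Baseline correction removes broad backgrounds and leaves sharp peaks, normalization only rescales them, and denoising preserves them. Subtraction cannot cancel something present in just one group, and all three cultures will reproduce it.

The student can confirm this by recording cell-free PBS with 5% DMSO and looking in the difference spectrum for the companion bands near 1010, 1420 and 3000 cm−1. Subtracting that blank would be only an approximate repair, because the solvent's contribution varies across the cell. The better approach is to wash out the DMSO and image both lines in plain PBS.

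The excess at these three positions should be attributed to DMSO. It provides no evidence that the lines differ in nucleic acid, protein or lipid content.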